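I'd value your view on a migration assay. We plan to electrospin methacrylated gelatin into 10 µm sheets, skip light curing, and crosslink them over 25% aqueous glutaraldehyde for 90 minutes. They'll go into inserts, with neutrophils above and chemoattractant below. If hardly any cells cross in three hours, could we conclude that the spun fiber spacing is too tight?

Reply: Your sheet will sit in humid air while it is still soluble. Delicate structures can run together under those conditions before stabilisation catches up. Ordinary gelatin fibers can, and I suspect uncured methacrylated ones would. Cells stopped by fused patches would tell you nothing about the spacing you spun.

I'd deposit the sheet on roughly 175 µm of polyvinylpyrrolidone (PVP) fibers and expose both together. Although the PVP slumps into a film, ordinary gelatin stays open and unthickened on it, probably because the backing absorbs the water. Mount it dry, soak away the PVP, quench for four hours in 2 M glycine, and wash. Your derivative is untested and has fewer free amines, so confirm that it survives in medium. Then compare backed and unbacked sheets by electron microscopy, and interpret migration only where the fibers have kept their starting diameter.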